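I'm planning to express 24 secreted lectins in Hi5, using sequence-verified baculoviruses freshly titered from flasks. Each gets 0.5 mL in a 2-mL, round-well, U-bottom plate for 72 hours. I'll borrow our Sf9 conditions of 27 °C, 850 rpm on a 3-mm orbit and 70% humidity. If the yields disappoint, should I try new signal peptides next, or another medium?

Weak virus would be the customary suspect, but fresh titers take care of that.

What catches my eye is that you're borrowing agitation from one kind of cell for a bigger kind. Anything in suspension stays there only while the flow lifts it faster than it falls, and the rate of fall goes with the square of its width. Hi5 are larger than healthy Sf9, and at 850 rpm in this format they settle and grow poorly. Low yields would then look like a secretion problem, and you could spend weeks recloning good constructs.

Change the speed before either of your options, preferably before the first run. The working value reported for these plates on a 3-mm orbit is about 1,200 rpm. Use it for both growth and expression, and also if you later move amplification into plates, since Sf9 swell and settle once infected.

To confirm it locally, try 1,000, 1,200 and 1,400 rpm with infected Hi5 at 0.5 mL. A series that stops at 1,000 may contain nothing adequate. Choose a speed that leaves no sediment, preserves viability and keeps the seal dry, then compare yields with a flask before redesigning anything.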